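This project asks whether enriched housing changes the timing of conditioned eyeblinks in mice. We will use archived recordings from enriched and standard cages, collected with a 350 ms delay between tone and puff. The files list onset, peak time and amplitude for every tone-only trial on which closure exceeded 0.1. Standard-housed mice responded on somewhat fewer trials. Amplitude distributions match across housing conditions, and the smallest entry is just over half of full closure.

We will compare latencies directly across all detected responses, using the usual mixed model:

`latency ~ housing + factor(session) + (1|mouse) + (1|mouse:session)`

Onset and peak time will be separate outcomes. Trials with unstable baselines will be excluded by someone unaware of housing condition.

We considered whether the difference in response frequency requires more than this. A cutoff of 0.1 can let in slight eyelid movements unrelated to the tone. When these account for more of one group's responses, that group can appear mistimed merely because it learned less, and the primary model should include trial amplitude. In this archive, however, every detection exceeds half closure and response sizes match. The standard-housed mice contribute fewer blinks, but there is no population of slight movements to distort their latencies. We will therefore retain the original cutoff and omit an amplitude term.

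Timing precision will be compared using each mouse's coefficient of variation, calculated as latency standard deviation divided by mean. Frequency, amplitude and timing will each be reported with 95% confidence intervals.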